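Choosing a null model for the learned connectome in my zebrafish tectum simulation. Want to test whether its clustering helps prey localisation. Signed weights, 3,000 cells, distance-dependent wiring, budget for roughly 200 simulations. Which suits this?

Use a rewired null that preserves each cell's in-degree and out-degree, its sign and the distribution of connection lengths. Nearby cells cluster anyway, so an unconstrained shuffle would confound clustering with loss of retinotopy.

1. Swap targets between pairs of connections within each cell-type pairing, accepting swaps that preserve distance-bin counts and create no duplicates or self-connections. Keep each weight with its postsynaptic cell to preserve total excitation and inhibition.
2. Start with ten accepted swaps per edge and check that clustering plateaus below the learned value. If it barely falls, geometry and degree largely explain it.
3. Spend about 100 simulations on independent nulls, 60 on three levels of partial rewiring, and 40 on intact baselines and firing-rate-matched controls. Spread these across trained networks if you have several.
4. Compare localisation error on identical held-out stimuli, with plasticity frozen and any decoder refitted. Check rates and synchrony too, since a destabilised null exaggerates the benefit of structure.

Rewiring also destroys other learned structure, so make half the partial rewirings clustering-preserving, matched for the number of edges moved. Better performance in those is your strongest evidence for clustering itself.

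If your model spikes and learning shifted its excitation/inhibition balance, include among the controls an untrained, distance-wired network with inhibition scaled to the trained balance. If it localises equally well, the task doesn't need the learned wiring.

If you mean clustering of strong weights, or the matrix is nearly dense, shuffle each cell's incoming weights within sign and distance bins instead. Generate and check all the graphs before simulating, since that costs none of your simulation budget.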